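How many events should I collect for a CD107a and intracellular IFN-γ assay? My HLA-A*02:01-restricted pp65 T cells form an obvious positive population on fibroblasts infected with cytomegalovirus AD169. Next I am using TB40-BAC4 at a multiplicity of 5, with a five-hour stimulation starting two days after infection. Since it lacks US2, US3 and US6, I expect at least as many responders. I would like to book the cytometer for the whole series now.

Book one pilot session first, because you may have no positive population to count. When these T cells first meet TB40-BAC4 targets at 48 hours, recognition can be at background, and IFN-γ treatment of the fibroblasts may not rescue it. Flow cytometry depends on displayed peptide just as a secretion assay does.

The virus still has US11, to which HLA-A*02:01 is sensitive. Your AD169 response probably survives because that strain delivers so much pp65 that plenty is presented before evasion starts. Counting missing immunoevasins overlooks this difference in supply.

I would run the pilot like this.

1. Use one fibroblast line with both HLA-A*02:01 and HLA-C*07:02. Check the full typing, as C*07:01 is no replacement.
2. Prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets.
3. In parallel wells, add an HLA-C*07:02-restricted IE-1 clone, whose recognition largely withstands US11. Giving targets 300 U/mL IFN-γ for 72 hours before infection improves this control. Wash before adding effectors.
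4. Set gates using T cells on uninfected targets, and acquire the whole TB40-BAC4 sample.
5. From the percentages positive, calculate (infected − uninfected) / (peptide-loaded − uninfected).

A pp65 value near zero, with good peptide and HLA-C responses, points to poor presentation of that epitope. Collecting more events will not repair it. If neither effector responds to anything except peptide, stain the fibroblasts for IE-1 to check infection. You could blame US11 specifically only with a matched virus lacking it.

This warning rests on limited evidence, and experience elsewhere is mixed. Very active pp65 lines can degranulate against Merlin-infected cells, and receptor-engineered T cells added at infection can respond to TB40. Take one stock and change the addition time, the dose and the effectors one at a time. Earlier addition is worth trying, but may not suffice. Then choose your event count from the frequency you actually see.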